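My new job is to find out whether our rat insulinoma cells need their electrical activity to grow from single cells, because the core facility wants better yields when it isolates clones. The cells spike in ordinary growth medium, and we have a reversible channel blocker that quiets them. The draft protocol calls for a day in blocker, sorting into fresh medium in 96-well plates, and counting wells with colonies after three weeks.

Colony counts reflect what cells experience throughout growth, and excitable cells released from a day of silence can overshoot their normal activity. With this draft, I might stimulate them, get more clones and wrongly decide that firing hinders growth.

I will add plates that stay in blocker for all three weeks, verify that they remain quiet, and judge the requirement for firing by comparing them with vehicle. The briefly treated plates count as possibly stimulated. I don't know whether insulinoma cells rebound, so I will track phospho-CREB from baseline through block and several times after removal.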